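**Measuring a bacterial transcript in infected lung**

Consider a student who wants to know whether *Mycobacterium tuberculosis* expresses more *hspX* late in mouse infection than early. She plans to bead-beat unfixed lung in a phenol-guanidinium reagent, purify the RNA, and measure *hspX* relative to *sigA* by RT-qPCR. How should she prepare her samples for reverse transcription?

Sample preparation depends on where the RNA sits when it is detected. In HCR-FISH on paraffin-embedded mouse lung, it remains within fixed bacilli, and heat retrieval by itself leaves some of them undetected. Pretreating those sections with glycosidases, SDS, proteases, acid, two mycolate esterases and lysozyme, with RNases inhibited, shows more bacilli and makes individual operons visible. Laboratories differ in the benefit they obtain, so microscopists should verify it on their own sections with a transcript known to be present.

This student's RNA, however, will be free in solution. Bead beating breaks the bacilli mechanically, extraction removes the debris, and unfixed tissue has no fixative crosslinks. Envelope enzymes would have nothing useful to do, while hours of warm incubation would give the RNA time to degrade.

She should therefore follow the ordinary procedure. She treats the purified RNA with DNase, reverse-transcribes equal amounts, and runs both assays alongside controls lacking template or reverse transcriptase. She then normalizes *hspX* to *sigA* and compares the early and late groups.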